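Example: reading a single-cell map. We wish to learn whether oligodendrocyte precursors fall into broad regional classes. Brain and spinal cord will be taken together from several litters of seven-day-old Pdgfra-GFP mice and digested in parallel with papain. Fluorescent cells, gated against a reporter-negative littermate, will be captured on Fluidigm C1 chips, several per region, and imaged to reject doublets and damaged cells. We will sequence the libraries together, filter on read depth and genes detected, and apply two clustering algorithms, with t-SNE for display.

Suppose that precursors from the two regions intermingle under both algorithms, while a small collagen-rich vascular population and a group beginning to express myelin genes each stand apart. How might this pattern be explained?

Let's begin with what puts two cells together on this map: similar abundances of the transcripts we captured. GFP only determines who gets in, and it reports present or recent Pdgfra expression. We therefore expect some Pdgfra-positive vascular and leptomeningeal fibroblast-like cells, along with differentiating oligodendrocytes that still contain GFP.

Could noise or batch effects hide two regional classes? Regions occupy different chips, so chip effects would tend to separate them. To merge them, technical variation would have to cancel or swamp a broad expression programme across several chips and both algorithms. Papain digestion could add a shared stress response, but that would scarcely erase all the other differences. We also resolve vascular and differentiating cells, which shows that the measurement retains substantial biological structure. Dropout could hide a few weakly expressed regional genes, but is unlikely to hide a major class.

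Could the separate groups be contamination or doublets? Imaging makes doublets unlikely, and stray myelin RNA should spread across many cells rather than define one coherent group. If there were no broad regional classes, we would expect just this picture, with cells separating by type and maturation while their origins intermingle.

So the likeliest explanation is that brain and spinal cord precursors share a broadly similar transcriptional state at seven days. The collagen-rich cells are a separate Pdgfra-expressing population, and the myelin-expressing cells are precursors starting to differentiate. We can conclude that there are no broad regional classes at this resolution, while allowing subtler differences, such as Hox expression or physiology.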